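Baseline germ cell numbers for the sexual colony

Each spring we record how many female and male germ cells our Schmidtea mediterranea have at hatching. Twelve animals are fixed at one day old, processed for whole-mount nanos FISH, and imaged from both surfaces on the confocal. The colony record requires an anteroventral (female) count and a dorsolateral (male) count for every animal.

About 60% of anteroventral nanos-positive cells in hatchlings lack piwi-1 and are probably somatic. Counting them inflates female totals roughly 2.5-fold, while male totals are unaffected.

1. Add piwi-1 and DAPI in separate channels, because germ cells express both transcripts.
2. Count nuclei ringed by both probes in single sections, since projections superimpose neoblasts.
3. Log nanos-only cells separately. Evidence for the 60% figure is limited, and this checks it.
4. Never substitute klf4l, because it marks only slightly over half of female germ cells.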